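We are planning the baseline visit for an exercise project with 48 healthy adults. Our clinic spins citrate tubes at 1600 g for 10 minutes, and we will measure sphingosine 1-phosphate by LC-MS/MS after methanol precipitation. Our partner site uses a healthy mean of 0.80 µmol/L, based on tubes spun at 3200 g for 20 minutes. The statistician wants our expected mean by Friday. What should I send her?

Get platelet counts on plasma from both protocols before you send a number. If both are platelet-poor, give her about 0.72 µmol/L, explaining that the multiplier of 0.9 is a guess awaiting measurement.

You might have expected to exceed 0.80, since platelets carry S1P and your spin is gentler. That large excess belongs to platelet-rich plasma, however, and your setting may already eliminate it. Your partner's long, hard spin can itself push S1P up a little, perhaps because tightly packed red cells release some. Not every lab finds this, so verify it as follows.

1. Keep your setting fixed and spin immediately after each draw. Trust the counts over the dial, as identical settings clear platelets differently in different labs and nobody knows why.
2. If plenty remain, withhold the 0.72. Transfer the plasma, spin it at 15,000 g for 10 minutes and recount before freezing. Make that part of your routine.
3. Put fresh blood from each of several volunteers through both complete protocols. Take ln(clinic/partner) for each person, average these values, and exponentiate the average and its confidence limits. Multiply 0.80 by that factor to replace the guess.
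4. Ask whether your partner corrected for citrate dilution, and match their practice. At nominally 10%, it is as large as the proposed adjustment.
5. Measure apolipoprotein M if you can. In healthy participants, its Spearman correlation with S1P should be roughly 0.6. High S1P that tracks it poorly points to platelets or clotting. A good correlation cannot exclude a hard-spin bias, so you still need the pairs.

At the instrument, choose deuterated S1P as your internal standard, because C17-S1P can elute earlier and experience different suppression. Make calibrators in fatty-acid-free albumin, as standards in pure methanol can read low. Finally, keep serum out of this comparison, since it reads about twice as high.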